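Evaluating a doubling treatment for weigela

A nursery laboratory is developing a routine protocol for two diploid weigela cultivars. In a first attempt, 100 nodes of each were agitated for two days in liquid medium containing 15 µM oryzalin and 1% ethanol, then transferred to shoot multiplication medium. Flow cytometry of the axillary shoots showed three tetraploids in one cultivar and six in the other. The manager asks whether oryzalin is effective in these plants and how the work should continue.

Run the treatment again beside a drug-free control for each cultivar, and screen the controls for ploidy as well as survival. Nodes agitated in liquid with solvent can give tetraploids and mixoploids without any antimitotic, even when shoots arise from axillary buds of diploid stock. Crediting all of them to oryzalin could therefore turn a background of a few percent into an apparent success. The evidence for this background is sparse and its cause untested, so no fixed correction can replace measuring it.

1. Match the control to the treatment in ethanol concentration, agitation, duration and subculturing, and run both together. Check untreated stock shoots for existing mixoploidy.

2. Make the control as large as each treated group. If none of n shoots is polyploid, the 95% upper limit is about 3/n. Ruling out a 5% background takes about 60 screened shoots, so allow for deaths.

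3. Include several oryzalin concentrations. Yield that climbs with dose supports a drug effect, while a plateau well above the control may mean saturation.

4. Analyse one shoot from every surviving node by the same flow cytometry procedure. Record tetraploids, mixoploids and octoploids separately.

5. Express tetraploid yield per starting node and per survivor. The drug's effect is treated yield minus control yield. Give its confidence interval and use Fisher's exact test for small counts. Analyse mortality likewise, because agitated controls can suffer heavy, erratic losses.

If yields remain poor, pilot continuous exposure on solid medium, which needs no agitation and only about 0.04% solvent. Ten weeks on 5 µM trifluralin is one starting point, and two days at 250 µM oryzalin is an option in liquid. Neither is certain to suit weigela, so choose whichever most exceeds its own control.

Meanwhile, the manager should be told that tetraploids were recovered, but that the first attempt shows neither that oryzalin worked nor that it failed.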